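A biochemist fishing for a protein's partner assumes that losses of bait from the beads are just handling noise, and divides them out. Under harsh washing, however, more bait can remain when its partner is bound. The division then understates a mutant's binding defect, in every replicate.

Lipid analysts likewise divide the messenger PIP2 by its precursor. Knocking down PIP2 synthesis can, for unexplained reasons, deplete the precursor too, giving reproducible ratios that miss the loss. Both references respond to the experiment, and repetition can't cure that.

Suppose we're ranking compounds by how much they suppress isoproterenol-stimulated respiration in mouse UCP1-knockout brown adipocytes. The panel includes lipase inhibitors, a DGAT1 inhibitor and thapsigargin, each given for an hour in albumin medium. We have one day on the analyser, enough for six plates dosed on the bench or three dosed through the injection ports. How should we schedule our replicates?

Before counting plates, ask what each response will be measured from. With bench dosing, even the earliest reading has been exposed to the compound. That reading is our recovered bait, or our precursor, and any compound that raises it will earn credit for suppression.

Thapsigargin is a known example. In these cells it can increase resting respiration while the stimulated peak is unaffected. Six plates would give us a more precise false hit.

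Run three, from independent cultures, with vehicle on each. Allow time for untreated readings, an hour of readings at six-minute intervals after the compounds, and the full peak after 100 nM isoproterenol. Don't shorten the day by subtracting compound-only wells, which repeats the mistake. Rank by how far each compound reduces the rise from the pre-drug baseline, once toxicity is excluded.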